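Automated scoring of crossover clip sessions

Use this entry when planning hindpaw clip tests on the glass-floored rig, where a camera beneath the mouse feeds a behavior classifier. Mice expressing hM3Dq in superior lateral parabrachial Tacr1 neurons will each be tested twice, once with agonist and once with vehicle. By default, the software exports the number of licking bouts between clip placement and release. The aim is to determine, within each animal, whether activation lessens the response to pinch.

1. Add paw shaking to the classifier's outputs. In the clip assay, both activating and silencing these neurons lower licking bouts. Shaking separates them, nearly doubling with activation and almost vanishing with silencing. Expect an automated bout count to mislead just as a manual one does.

2. Set recording to continue after release. Activated mice lick for minutes afterward, which the default export misses. Try five minutes, confirm that controls recover within it, and then hold the window constant.

3. Check the classifier against blinded hand scoring from both conditions. Software that confuses shaking with licking would erase the distinction you need.

4. Give half the mice agonist first and half vehicle first. Earlier encounters with the clip may influence behavior, so the conditions need matching experience.

5. Capture a baseline after each injection. This shows whether treatment provokes licking or shaking by itself.

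6. Leave the clip on for 60 seconds, and never exceed 70. A fixed, brief pinch protects the paw and keeps sessions comparable.

7. Export shaking seconds, licking seconds and licking bouts separately for baseline, pinch and recovery. Add escape attempts and freezing, by hand if necessary, while still blinded. Pooling periods could let an early fall cancel a later rise.

8. Subtract each mouse's vehicle value from its agonist value for every measure. If bouts decline but licking seconds hold, report both, since the reversal is established only for bouts.

9. Read the measures together. Fewer bouts with more shaking or later licking shows that the count misleads, without telling you whether pain or defensive strategy changed. In that case, withhold the analgesia claim, test 10% mustard oil on the hindpaw, and assess arousal in an open field. Accept reduced licking as analgesia only if movement is intact and shaking, escape, freezing and later licking have not risen.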